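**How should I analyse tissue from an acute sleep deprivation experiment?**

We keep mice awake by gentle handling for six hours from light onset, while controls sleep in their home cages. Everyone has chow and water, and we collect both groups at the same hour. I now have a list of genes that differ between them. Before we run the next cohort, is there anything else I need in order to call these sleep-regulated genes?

**Best answer**

That label could credit lost sleep with responses to hunger or feeding. Mice kept awake like this can shed about 5% of their weight beside a full hopper, and their intake may stay flat or more than double. Laboratories get mixed results, so check your own animals first.

Measure intake in both groups, subtracting spillage. Weigh each mouse at collection time on two baseline days, then compare its post-treatment weight with that mean.

If weight falls, pair-feeding is insufficient, because equal meals can leave the awake mouse short. Add undisturbed mice with water but no chow for the same six hours. Adjust the fast to match the weight loss, record whether they sleep, and collect everyone at the same circadian time without refeeding. You could also supplement deprived mice, with diet-matched sleepers, and verify that weight holds. Weight matching and supplementation still need validation.

If intake rises, match it or remove food from both groups. Keep weighing, since extra eating does not exclude a deficit.

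Your strongest candidates differ from both fed and fasted sleepers.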